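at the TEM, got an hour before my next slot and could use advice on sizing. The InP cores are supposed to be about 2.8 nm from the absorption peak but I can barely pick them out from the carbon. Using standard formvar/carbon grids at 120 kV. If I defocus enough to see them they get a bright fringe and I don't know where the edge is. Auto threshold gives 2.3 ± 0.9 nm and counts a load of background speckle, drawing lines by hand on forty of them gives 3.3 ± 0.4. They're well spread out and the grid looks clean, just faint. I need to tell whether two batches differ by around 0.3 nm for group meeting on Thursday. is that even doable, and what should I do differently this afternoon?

Yes, it's doable as a relative comparison. Discard the auto threshold result, which includes noise. Your hand measurements probably run high from defocus and picking the clearest dots.

- Borrow ultrathin carbon grids without formvar if you can, and deposit both batches now. Use dark-field STEM if available.
- Otherwise, insert a small objective aperture and use the least underfocus that works.
- Image both batches today at identical defocus and magnification, around 0.1 nm per pixel.
- Measure 100 to 150 per batch across several squares, with filenames blinded, always to where the dark core meets the bright fringe.

With your 0.4 nm spread, that gives roughly 0.05 nm standard error on the difference, so mismatched focus is the bigger risk. Show both absorption spectra on Thursday too, since 0.3 nm should clearly shift the peak.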